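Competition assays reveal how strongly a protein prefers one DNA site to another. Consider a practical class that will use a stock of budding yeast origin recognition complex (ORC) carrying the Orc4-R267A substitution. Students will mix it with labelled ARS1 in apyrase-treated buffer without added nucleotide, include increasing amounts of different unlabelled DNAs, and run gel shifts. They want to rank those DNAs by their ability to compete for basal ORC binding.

The stock is suitable for this exercise. Its limitation appears when ATP is present: wild-type origin binding rises about sevenfold in gel shifts, while binding by this arginine-finger mutant does not rise. That difference can be mistaken for a need to hydrolyse ATP. Experiments on that question should use wild type with ATPγS, which supports about the same binding as ATP, although the analogue cannot isolate ORC's role alongside Cdc6 or Mcm2–7.

Here the class measures only binding without nucleotide, and under that condition the mutant binds like wild type. There is no ATP stimulation for it to miss.

Students should hold ORC at one subsaturating concentration and mix probe and competitor before adding protein. For each lane, they divide the single-ORC signal by the sum of that signal and the free probe. They then plot this fraction, relative to the lane without competitor, against competitor concentration.

The class should use the existing stock and rank as strongest the DNA that halves binding at the lowest concentration.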